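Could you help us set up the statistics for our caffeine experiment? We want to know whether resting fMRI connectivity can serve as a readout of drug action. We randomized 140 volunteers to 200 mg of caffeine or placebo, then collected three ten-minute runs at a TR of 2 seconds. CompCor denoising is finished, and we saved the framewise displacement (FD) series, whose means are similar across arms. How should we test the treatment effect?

Head motion varies reproducibly in spikiness, frequency content and persistence as well as in amount. Caffeine could shift those properties, and measured connectivity with them, while leaving mean FD unchanged.

Begin by summarizing every FD series with its mean, median, standard deviation, skewness, log maximum, fitted gamma shape and log scale, and wfbmesti's three Hurst values. Add two maximal overlap wavelet measures. At your TR, levels 3–5 roughly give the variance fraction at 0.01–0.08 Hz, and levels 1–2 over level 6 give the fast-to-slow variance ratio, which you should log.

Next, average within volunteers, standardize, and derive principal components, verifying their loadings in split halves. Compare the arms on components and individual features.

Then residualize connectivity on five components and ask whether the features still predict it, using partial least squares with permutations. Increase the number until they cannot, as five is only provisionally supported.

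Finally, estimate the treatment effect with those covariates and with mean FD alone. Interpret both carefully: adjustment may absorb real drug action, and caffeine can also alter breathing and the global signal.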